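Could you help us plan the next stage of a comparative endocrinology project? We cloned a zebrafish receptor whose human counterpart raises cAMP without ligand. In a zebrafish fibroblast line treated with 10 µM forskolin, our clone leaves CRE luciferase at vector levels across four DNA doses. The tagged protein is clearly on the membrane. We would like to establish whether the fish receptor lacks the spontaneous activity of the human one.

Your data also fit a fish receptor that activates Gs and Gi together. Such a receptor can increase, decrease or leave unchanged the reporter output, depending on how hard cyclase is already working, and that background differs between cell lines.

1. Measure a forskolin dose-response in the fibroblasts, since concentrations from human cells may not transfer.

2. Titrate both species' receptors in that line at zero, submaximal and high forskolin. This matters most. Divide luminescence by that of vector wells with equal total DNA and treatment. Ratios above one without forskolin and below one at high forskolin suggest both pathways are active.

3. Add pertussis toxin at the submaximal dose. An upward shift implicates Gi/o, and a dose-dependent climb above toxin-treated vector indicates Gs. Gz escapes this block.

4. Express the clone in Gαs/olf knockout HEK293 cells and their parents, checking the forskolin window in each. Lost stimulation supports Gs, and new suppression supports Gi.

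5. Validate both manipulations with established constitutive receptors, and confirm coupling by G-protein dissociation BRET.

These results will describe overexpressed receptors, so coupling in fish tissue will remain open.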